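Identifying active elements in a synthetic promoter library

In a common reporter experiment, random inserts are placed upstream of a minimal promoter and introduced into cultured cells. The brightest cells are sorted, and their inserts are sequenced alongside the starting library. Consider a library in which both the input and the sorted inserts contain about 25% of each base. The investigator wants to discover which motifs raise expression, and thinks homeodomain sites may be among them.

Build the background from the input library and run the usual motif search on the sorted inserts. The input represents what would be seen without selection. Matched backgrounds can conceal real sites when the DNA shares their bias, as AT-rich promoters do with homeodomain motifs. Such promoters call for an additional search against a genome-wide promoter model, with composition tested afterwards. These inserts contain all four bases equally, so AT-rich sites suffer no such disadvantage. One background is sufficient, and the resulting candidates can proceed to routine validation.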